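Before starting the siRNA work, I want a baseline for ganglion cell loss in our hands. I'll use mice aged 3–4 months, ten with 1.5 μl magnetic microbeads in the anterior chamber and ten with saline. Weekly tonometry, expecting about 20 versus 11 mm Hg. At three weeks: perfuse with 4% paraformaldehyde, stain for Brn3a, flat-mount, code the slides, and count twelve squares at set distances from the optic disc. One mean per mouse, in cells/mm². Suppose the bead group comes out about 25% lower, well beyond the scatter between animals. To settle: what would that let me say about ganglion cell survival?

The obvious reading is that three weeks of raised pressure cost about a quarter of the ganglion cells. The counts are masked, each mouse contributes one value, and the saline group shares the injection and processing.

Density is cells divided by area, though, so could a pressure-stretched retina give the same result with no cells lost? A 25% fall would need the retina to gain a third in area, or about 15% in each direction. That would be a conspicuously enlarged eye. In adult mice at about 20 mm Hg for three weeks, I'd roughly expect a few percent of linear expansion. Even 3% would lower density by only about 6%, leaving a true loss near 20%. Stretch could pad the figure modestly, but it could not produce it.

The reading of cell loss holds. I can report about 25% fewer Brn3a-positive ganglion cells per mm² at three weeks, or roughly 75% survival relative to saline controls, and use that as the baseline for the siRNA work.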